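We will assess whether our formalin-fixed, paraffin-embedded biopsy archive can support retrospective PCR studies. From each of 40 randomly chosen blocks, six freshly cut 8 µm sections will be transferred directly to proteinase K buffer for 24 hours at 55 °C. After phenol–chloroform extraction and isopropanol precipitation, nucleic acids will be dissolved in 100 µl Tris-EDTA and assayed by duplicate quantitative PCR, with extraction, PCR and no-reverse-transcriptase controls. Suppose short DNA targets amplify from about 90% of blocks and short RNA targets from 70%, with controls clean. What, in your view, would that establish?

I notice first that the wax goes into the digest with the tissue. Could it keep the enzyme out? At 55 °C paraffin is near its melting range, the sections are thin, and digestion lasts a day. Phenol–chloroform then removes wax along with protein. Incomplete access might cost some yield, but it cannot create amplification.

Next I consider what the chemistry does to the nucleic acids. Formalin leaves crosslinks and adducts, and the long warm digest reverses some while allowing some further RNA breakage. That fits RNA performing less well than DNA. Residual phenol or isopropanol could inhibit the enzymes, while EDTA binds magnesium, although a few microlitres of ordinary Tris-EDTA removes little of a reaction's supply. These effects would make the archive look slightly worse than it is, and a spiked, diluted aliquot would identify inhibition among the failures.

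Could the positives be false? The blade could carry tissue between blocks, but with routine cleaning, traces are unlikely to explain such widespread success. The clean controls argue against reagent contamination and against DNA masquerading as RNA.

I would conclude that the archive can support retrospective short-amplicon PCR with this protocol. About 36 of 40 blocks work for DNA and 28 for RNA, with 95% intervals of roughly 76–97% and 53–83%. I'd plan on about 1.1 blocks per usable DNA sample and 1.4 per usable RNA sample, validating longer or scarce targets separately.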